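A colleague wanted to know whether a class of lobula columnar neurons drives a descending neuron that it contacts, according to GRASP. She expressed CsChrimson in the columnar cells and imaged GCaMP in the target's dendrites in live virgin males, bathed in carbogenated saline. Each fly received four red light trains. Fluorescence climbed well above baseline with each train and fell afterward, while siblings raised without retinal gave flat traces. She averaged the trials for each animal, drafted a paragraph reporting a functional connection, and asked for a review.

Compare the experimental flies with their retinal-free siblings, using one value per animal, as she has set out to do. That comparison carries the claim, because it separates activation through CsChrimson from a visual response to the red light.

An experiment like this needs more work when an anatomical partner stays silent. Inhibition in the intact brain can hide the whole response, so one would then apply 150-300 µM picrotoxin with 50 µM CGP54626 for 15 minutes and image again, alongside equally treated controls. Her dendrites, however, already respond to every train in plain saline. There is no missing signal to uncover, and the blockers would add spontaneous activity to a clean recording.

She should finish in the ordinary way.

1. Draw regions around the dendrites at the contact site, keeping any axonal measurements separate.
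2. For each trial, take F0 as the mean fluorescence from 10 s to 0.2 s before light onset, and calculate ΔF/F = (F − F0)/F0.
3. Check on individual traces that the rise is locked to the light.
4. Integrate from onset until 1 s after offset, relative to the last second before stimulation.
5. Average the four trials within each fly, aiming for roughly 10-20 flies per group. If she adds females or mated males, they should form their own groups.
6. Compare the groups with a Mann-Whitney test, applying Holm correction if she makes several comparisons.

If that comparison bears out the traces, her paragraph can say that activating the columnar neurons raises calcium in the descending neuron of virgin males. It should stop short of calling the response monosynaptic, since an intermediate cell could contribute even where GRASP shows contact. Her design answers the question she asked, and I recommend going ahead with it.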